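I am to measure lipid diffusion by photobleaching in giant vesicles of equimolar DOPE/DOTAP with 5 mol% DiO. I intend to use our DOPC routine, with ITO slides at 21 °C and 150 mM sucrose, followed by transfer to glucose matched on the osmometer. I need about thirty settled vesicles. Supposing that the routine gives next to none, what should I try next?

Osmotic bursting would be the usual suspect, but the matched solutions rule that out.

More telling is that I would be carrying a routine over to a material with a substantial amount of probe in it. A probe that abundant can alter the arrangement of the lipids, leaving them mobile but their layers tied together.

DiO at this level promotes such ties from roughly room temperature upward, and they probably block swelling. Adding plasma treatment and a stronger field at 21 °C would still leave me nothing worth bleaching, and I might abandon a measurable membrane.

My next move is to cool the chamber until the entire mixture, DiO included, is lamellar. I will swell on plasma-cleaned slides for three hours at 3 ± 1 °C, and only under those conditions try progressively higher amplitudes than for DOPC. After 30 minutes of settling at 20 °C on avidin-coated glass, I can do the bleaching at room temperature.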